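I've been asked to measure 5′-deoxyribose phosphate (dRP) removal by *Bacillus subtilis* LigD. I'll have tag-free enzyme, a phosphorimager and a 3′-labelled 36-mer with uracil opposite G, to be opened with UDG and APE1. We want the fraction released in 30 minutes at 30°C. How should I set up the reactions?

That treatment leaves a one-nucleotide gap, so I'd be testing one activity with part of its surroundings missing. Stripped-down systems can understate activity by losing contacts that hold things in place. Antibodies promote engulfment of whole malaria parasites at doses too low for protein-coated beads, possibly because the native coat presents its protein better.

My gapped DNA could likewise make a working lyase look dead. Unlike Pol β, LigD shows release only after filling, apparently needing the upstream end against the downstream duplex.

So metal-independent cleavage is no reason for me to block synthesis. I'll include 0.6 mM MnCl₂, avoid excess EDTA, and compare no nucleotide, 10 µM dCTP and 10 µM CTP. After borohydride stabilisation, I'll sum the 5′-phosphate, adenylated and ligated bands and correct against no-enzyme lanes.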